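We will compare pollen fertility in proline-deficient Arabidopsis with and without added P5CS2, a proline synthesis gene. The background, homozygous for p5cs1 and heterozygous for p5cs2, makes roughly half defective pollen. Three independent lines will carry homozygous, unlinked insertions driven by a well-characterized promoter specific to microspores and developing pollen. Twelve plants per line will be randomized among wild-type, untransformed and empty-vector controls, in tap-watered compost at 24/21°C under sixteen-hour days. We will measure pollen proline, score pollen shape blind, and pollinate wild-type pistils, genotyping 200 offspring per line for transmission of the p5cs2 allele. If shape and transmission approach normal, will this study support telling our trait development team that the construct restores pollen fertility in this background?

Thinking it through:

Half the pollen is defective because every grain lacks P5CS1 and half also inherit the broken P5CS2. If the construct works, those double mutant grains should function, and transmission of p5cs2 should rise from very low toward 50%. Could anything else produce that result?

An insertion also disrupts its landing site and carries neighboring alleles along with it. Might that distort transmission? These insertions are homozygous and unlinked, so every grain receives one regardless of its P5CS2 allele. Three independent lines make a lucky position implausible, and the empty vector covers effects of the marker and backbone. The added gene shares sequence with the native one, but the offspring are scored for the mutant allele, which an intact copy does not supply.

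Could the promoter raise proline in surrounding tissues, or cause a harmful excess? It is well characterized as specific to developing pollen, and even slight leakage would leave the claim that the construct restores fertility intact. A harmful excess would tend to spoil the rescue. As for the growing conditions, heat, drought and salt all alter proline, but watered compost at 24/21°C is mild, and randomized controls share the same environment.

What about the wild-type pistils, which supply nutrients as well as ovules? Their proline might help pollen tubes, but it cannot revive grains that aborted in the anther, and control pollen would receive the same help. They also give every embryo a working P5CS2, so the death of homozygous embryos cannot skew the count. With 200 offspring, the standard error near 50% is about 3.5 percentage points, easily enough to separate rescue from failure. Near-normal transmission would mean that rescued grains germinated and fathered offspring while competing against their functional siblings.

I am confident the design supports the claim. If shape and transmission approach normal, you can tell the trait development team that the construct restores pollen fertility in this background. Run the study as described.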